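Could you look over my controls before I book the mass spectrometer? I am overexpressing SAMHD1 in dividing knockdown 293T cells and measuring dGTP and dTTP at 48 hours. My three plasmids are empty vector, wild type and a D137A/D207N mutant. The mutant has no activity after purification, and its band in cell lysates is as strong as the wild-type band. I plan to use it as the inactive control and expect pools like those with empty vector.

Keep that mutant as your inactive control, and expect it near empty vector. Purified-protein results can mislead when the defect is only regulatory, as with D137A alone, which can partly deplete dNTPs when overexpressed. Your construct also carries D207N, which breaks the catalytic site, and neither abundant protein nor cellular activators would repair that.

Your expression is already matched, so run independent transfections and compare the three groups as planned. Cellular results for SAMHD1 mutants differ among labs, so confirm the agreement with vector in that same run.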